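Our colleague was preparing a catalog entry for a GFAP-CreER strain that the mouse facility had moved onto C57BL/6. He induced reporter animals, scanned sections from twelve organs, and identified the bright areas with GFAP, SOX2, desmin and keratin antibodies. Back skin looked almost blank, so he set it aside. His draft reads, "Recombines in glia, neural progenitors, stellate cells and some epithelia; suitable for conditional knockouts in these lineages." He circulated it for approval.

The entry should wait until vessels have been examined. Every antibody was chosen from known GFAP expression, so even twelve organs leave endothelium untested. Nearly blank skin can also hold enough recombined cells to ruin a customer's experiment. With a GFAP-CreER driver, rare skin endothelial cells can stay silent after Pten/Trp53 deletion yet produce angiosarcomas in almost all mice when Ptpn12 is removed too. That knowledge rests on one mainly FVB line, so this stock requires its own measurement.

He should add CD31 in every organ, starting with head, extremity and perianal skin, and include the mediastinum and uninduced controls. He should select vessels by CD31 before looking for reporter, then confirm candidates with ERG in confocal stacks, since adjacent glia can mislead. PROX1 will identify lymphatics.

The entry should state the induction regimen and the labeled fraction of endothelium per site, counted across sections and animals. Wherever he finds none among N cells, it should give the approximate 95% upper limit, 3/N.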